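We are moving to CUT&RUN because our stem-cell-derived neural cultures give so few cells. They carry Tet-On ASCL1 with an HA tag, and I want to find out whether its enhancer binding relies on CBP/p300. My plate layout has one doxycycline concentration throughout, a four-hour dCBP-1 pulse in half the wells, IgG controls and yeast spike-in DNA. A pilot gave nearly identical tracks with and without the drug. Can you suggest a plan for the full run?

CUT&RUN reads come from DNA released when an antibody-tethered nuclease cuts beside bound protein. Short of saturation, their number reflects both how much ASCL1 is present and how readily each molecule binds. Yeast DNA controls for sample handling and sequencing, but cannot separate those two contributions. A short dCBP-1 pulse can elevate a Tet-On product, so your pilot might contain more ASCL1 binding less well. Support for such a rise comes from one cell line, which makes it something to test in yours.

Begin with sister wells on the same timetable, and measure nuclear HA by quantitative western. If treatment shifts it, lay out a doxycycline gradient in the treated wells and take the concentration that reproduces the control level. Rescaling tracks afterwards is unreliable because binding need not be linear. Use the chosen concentrations for the full run, reserving wells to verify HA and degradation. Examine enhancers that were rich in p300 before induction separately from the rest, and corroborate with the inhibitor A-485, checking HA again. Only with ASCL1 matched do identical tracks argue for independence.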